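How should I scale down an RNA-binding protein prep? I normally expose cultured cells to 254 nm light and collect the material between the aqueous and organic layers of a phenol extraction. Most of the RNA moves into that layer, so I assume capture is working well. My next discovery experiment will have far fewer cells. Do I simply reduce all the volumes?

Change the crosslinker as well. A few crosslinks can drag a transcript into that layer while most of its proteins are lost, so good RNA recovery can hide poor protein yield. You should recover considerably more by fixing in 0.1% formaldehyde in PBS (10 minutes, room temperature) and quenching in 125 mM glycine (5 minutes). Continue with your extractions and RNase release. The supporting evidence covers few markers, so check on a blot that known binders remain RNase-dependent and actin and histone H3 remain excluded. Formaldehyde also catches indirect partners, which makes UV the right follow-up for proving contact.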